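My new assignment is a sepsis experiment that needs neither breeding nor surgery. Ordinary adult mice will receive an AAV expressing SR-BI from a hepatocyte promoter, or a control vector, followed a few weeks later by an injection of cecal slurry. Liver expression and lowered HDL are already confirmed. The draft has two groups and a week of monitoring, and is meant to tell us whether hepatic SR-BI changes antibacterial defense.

Two groups won't answer this. The promoter confines expression, but the adrenals draw on the same circulating HDL as the liver. They could be nearly out of cholesterol before I inject any slurry, and the resulting corticosterone shortfall would look like poor defense. I'm extrapolating from limited evidence in transgenics, so I need to look for myself.

I'll quantify the Oil Red O-positive share of the cortex before challenge and at 24 hours, and compare corticosterone between vector groups while they are septic. Partial lipid loss alone won't prove insufficiency.

Each vector then gets both a steroid and a vehicle arm. At challenge I'll give subcutaneous 6α-methylprednisolone at 1.6 mg/kg with fludrocortisone acetate at 40 µg/kg, in 20 mL/kg saline containing 3% dimethyl sulfoxide, then half doses on each of the next four days.

The deciding comparison is steroid versus vehicle within a vector group. Matching survival in the two treated groups could simply mean I harmed the controls. Since steroids are also anti-inflammatory, I'll call a benefit adrenal only if the histology and hormone agree.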